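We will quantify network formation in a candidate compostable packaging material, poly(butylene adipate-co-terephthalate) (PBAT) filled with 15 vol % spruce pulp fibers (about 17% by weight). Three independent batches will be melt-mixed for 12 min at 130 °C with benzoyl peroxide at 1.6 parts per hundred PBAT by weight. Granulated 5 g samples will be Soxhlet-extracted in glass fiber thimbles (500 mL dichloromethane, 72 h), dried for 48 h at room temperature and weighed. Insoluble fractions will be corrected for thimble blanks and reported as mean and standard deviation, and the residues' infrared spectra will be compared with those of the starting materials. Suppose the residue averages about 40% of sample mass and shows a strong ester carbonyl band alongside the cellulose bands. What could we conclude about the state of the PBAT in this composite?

A 5 g sample contains about 0.85 g of fiber, so a 2.0 g residue holds roughly 1.15 g of additional material. The strong ester carbonyl band identifies this as PBAT, since pulp absorbs only weakly there. Peroxide fragments and fiber moisture together could contribute only around 0.1 g.

Could this be free PBAT held by the fibers? They would have to retain more than their own weight of a readily soluble polymer through three days of washing with freshly distilled dichloromethane. A little might remain in the lumens, but hundreds of solvent cycles on granulated material make retention on that scale implausible.

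Subtracting the fiber leaves about 23% of the sample as insoluble polymer, out of roughly 82% PBAT originally present. Both cross-linking and attachment to fibers would make chains insoluble, and these measurements do not apportion the two.

We would conclude that roughly a quarter to 30% of the PBAT is covalently bound into an insoluble structure by cross-linking, grafting or both, while the remainder stays extractable as linear or branched chains.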